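Energy transfer between fluorescent tags is meant to reveal the assembly of three proteins that let neurons release transmitter. Cut the untagged one and release stops, yet the terminals still signal, probably because the other two remain paired.

Microbiologists, similarly, call a gene active if a variable repeat leaves it readable. Yet a readable version with one extra amino acid can lack detectable activity, for unknown reasons. Both signs certify less than the job requires.

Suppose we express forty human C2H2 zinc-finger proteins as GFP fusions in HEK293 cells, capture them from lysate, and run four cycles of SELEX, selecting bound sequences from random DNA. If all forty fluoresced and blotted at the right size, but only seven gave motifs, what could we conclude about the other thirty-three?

Notice that evidence of presence is vouching for performance. Whenever performance demands more, such evidence passes duds. Our glow is the signalling terminal, our band is the readable gene, and trusting them would have us label real DNA binders as nonbinders.

We could conclude very little, because about one in six is normal for lysate, native host though it is. Wheat germ extract gives motifs for a little over half, and E. coli translation for about a tenth. Those rates are rough and unexplained. Remake the thirty-three in wheat germ, allowing 5 µL per selection per cycle, and judge them by reproducible motif enrichment.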